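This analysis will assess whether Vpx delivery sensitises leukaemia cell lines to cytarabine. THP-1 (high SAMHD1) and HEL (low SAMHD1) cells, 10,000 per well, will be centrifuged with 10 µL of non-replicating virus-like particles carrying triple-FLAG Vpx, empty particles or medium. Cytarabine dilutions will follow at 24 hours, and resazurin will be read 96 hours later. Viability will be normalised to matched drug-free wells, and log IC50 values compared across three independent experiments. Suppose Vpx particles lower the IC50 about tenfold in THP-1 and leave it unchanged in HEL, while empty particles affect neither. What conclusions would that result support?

Your predicted pattern fits the known mechanism. SAMHD1 hydrolyses ara-CTP, the active metabolite of cytarabine, and Vpx directs SAMHD1 for degradation, so cells with abundant SAMHD1 have the most sensitivity to gain. Empty particles account for particle exposure, while matched drug-free wells account for a simple effect of Vpx on growth or resazurin reduction.

One thing those controls cannot see is whether the triple FLAG tag alters Vpx packaging or activity. However, impaired delivery or function would weaken sensitisation. To create your result falsely, the tag would need a new activity that shifts cytarabine potency tenfold in THP-1 while sparing HEL, which is implausible. It might affect the size of the shift, but would not undermine its direction.

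The other unseen step is SAMHD1 loss itself. Vpx has other targets, and the lines differ in more than SAMHD1, so HEL could, for example, take up particles poorly. That limits how much the negative result proves, but low SAMHD1 already predicts it, and no alternative target explains the THP-1 shift as directly.

You could conclude that delivery of this Vpx construct sensitises THP-1 to cytarabine about tenfold under these conditions, that the effect requires the Vpx cargo, and that HEL is not detectably sensitised. Relief of SAMHD1-mediated resistance is much the likeliest explanation. A SAMHD1 blot and loss of the shift in SAMHD1-knockout THP-1 would establish that mechanism, while extending the claim to other leukaemias would need more lines or primary cells.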